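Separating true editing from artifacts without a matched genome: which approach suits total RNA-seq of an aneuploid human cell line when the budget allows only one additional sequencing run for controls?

I'd spend the run on whole-genome sequencing of the same cell stock. Aneuploidy lets genomic variants sit at almost any allele fraction, so they can look just like partial editing, and SNP databases miss the line's private mutations. Aim for PCR-free, 150-base paired reads at 40 to 60-fold coverage. An exome would miss the introns and most of the UTR sequence where editing is concentrated.

1. Align the RNA with a splice-aware aligner, keep uniquely mapped reads, remove duplicates and require base quality of at least 25. Ignore the six bases at each read end to limit priming and alignment errors.

2. Call candidates with at least ten reads, three of them edited, preferably with support in two replicates.

3. Require about twenty DNA reads and no credible support for the variant. Inspect pileups directly, because a diploid genotyper can miss a variant on one of four or five copies. Remove common SNPs too.

4. Treat Alu and non-Alu sites separately. Outside Alus, exclude homopolymers and intronic positions within four bases of splice junctions, and realign supporting reads with BLAT to catch paralogues.

5. Run all twelve substitution types through the same filters. Expect roughly 95% or more A-to-G in Alus after accounting for strand, and use the G-to-A count as a rough estimate of false calls in each class.

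RNA-seq of an ADAR1/ADAR2 double knockout is the better use of the run if one already exists in your background, or if you mainly need to prove enzyme dependence. Multiplex three knockout and three parental libraries. Some cancer lines cannot survive ADAR1 loss, however.

Use an ADAR1 single knockout only to measure ADAR1 dependence. ADAR2 can sustain substantial Alu editing, especially in the introns that total RNA captures, so don't discard calls just because they persist. This may not hold in every line, so check the knockout for an excess of A-to-G over C-to-T and G-to-A clusters, which indicates surviving editing.

If neither control is feasible, these RNA filters plus clustering and REDIportal support give a dependable Alu list, but novel coding sites need Sanger checks of genomic DNA and cDNA.

Before booking, search SRA, ENCODE and DepMap for your line's genome. Public data will remove most variants and could free the run for the knockout comparison.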